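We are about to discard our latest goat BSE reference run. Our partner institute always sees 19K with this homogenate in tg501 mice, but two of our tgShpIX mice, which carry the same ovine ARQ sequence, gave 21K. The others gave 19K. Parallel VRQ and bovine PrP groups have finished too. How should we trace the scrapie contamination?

Your expectation comes from a different line. Despite identical PrP, tgShpIX mice can give a 21K minority with BSE, so contamination is not established. Keep the run and blot each brain separately. For each line, omit negatives lost before day 100 and multiply the fraction positive by a score for their mean survival: 1.00 below 200 days, falling by one sixth at 200 and each further hundred, to 0.17. VRQ scoring lowest, with mostly diglycosylated PrP in bovine PrP mice, supports BSE. Evidence is limited and mixtures are untested, so compare earlier reference runs.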